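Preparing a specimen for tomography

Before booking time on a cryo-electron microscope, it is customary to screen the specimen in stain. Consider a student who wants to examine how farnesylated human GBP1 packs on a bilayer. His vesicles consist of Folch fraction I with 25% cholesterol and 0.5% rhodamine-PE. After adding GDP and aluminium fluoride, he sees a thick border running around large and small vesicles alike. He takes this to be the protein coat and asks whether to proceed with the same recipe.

He should proceed with the recipe unchanged, because his reading of the border is the natural one for these lipids.

Misidentification becomes likely when Folch fraction I is used alone, or is supplemented only with phosphatidylserine or PI(4,5)P2. Despite the negative charge, activated GBP1 then mostly encloses its farnesyl groups in free discs and stacks, which can pass for coated vesicles and tubules. This student's mixture contains 25% cholesterol, which supports binding, as brain polar lipid extract does. There is no reason to reformulate it, and ordinary specimen preparation follows.

First, extrude the liposomes to 100 nm and bring them to 0.5 mg/ml in a magnesium-containing buffer with 10 µM GBP1. Supply 200 µM GDP, 300 µM AlCl3 and 10 mM NaF, and allow 10–15 minutes at room temperature. Keep to this activator, since assemblies made with GTP do not last.

Second, set the protein dose by FRET, using GBP1 tagged near its C-terminus with Alexa Fluor 488. The rhodamine already in the vesicles acts as acceptor. Illuminate at 495 nm, deduct the emission from direct excitation of rhodamine, and follow the increase in I590/(I590 + I520) on activation. Raise the protein concentration until the response flattens. Include a polar extract sample to check the batch, since the cholesterol effect is unexplained, rests on little evidence, and may not hold everywhere given the mixed experience of other laboratories.

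Third, stain a tenfold dilution of the final preparation, together with the customary protein-only reaction. Inspect vesicle rims and background for coverage and crowding. The border should track the membrane at a thickness of roughly 28 nm, although stain can shift this cryo-EM figure.

Once the fluorescence supports the images, he can freeze grids and analyse the layer as a membrane coat.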